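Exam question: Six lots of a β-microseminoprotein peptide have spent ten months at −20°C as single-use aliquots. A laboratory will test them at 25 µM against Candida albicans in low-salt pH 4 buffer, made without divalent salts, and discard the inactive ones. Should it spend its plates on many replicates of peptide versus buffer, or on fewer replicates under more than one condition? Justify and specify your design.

Model answer: Repeated freezing and thawing is the obvious concern, but single-use aliquots exclude it.

The weakness is that failure to act will be taken as proof of permanent damage. An intact molecule also fails when an inhibitor is bound to it, and leaving that inhibitor out of the buffer does nothing about what arrives with the sample. Replication only makes the misleading answer more precise.

Calcium is known to bind these peptides and block killing, and traces of it probably explain why frozen lots can appear dead even at pH 4. The first design could therefore underestimate activity and send usable material to the bin.

The laboratory should take the second, because EDTA can restore killing by stored peptide. It needs replicate tubes of buffer, 25 µM EDTA, 25 µM peptide, and peptide premixed with EDTA at 25 µM each, plus known active peptide with EDTA. Incubate about 10,000 cells per tube for four hours at 37°C, then plate. Score peptide against buffer, and the mixture against EDTA alone. Discard a lot only if it repeatedly fails with EDTA, including at a twofold excess, while the positive control kills and the matching EDTA controls do not.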